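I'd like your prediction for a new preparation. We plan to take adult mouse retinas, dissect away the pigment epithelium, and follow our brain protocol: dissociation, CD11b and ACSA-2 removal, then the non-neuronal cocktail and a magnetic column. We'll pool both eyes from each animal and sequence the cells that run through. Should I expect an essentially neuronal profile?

Pigment epithelium is the contaminant people usually mention, and your dissection addresses it.

The broader issue is that you accept cells for lacking a tag. Whenever that is the rule, poorly recognised bystanders are accepted too. The retina has its own blood vessels and Müller glia, and if a brain reagent misses them, you'll attribute their genes to neurons.

Even in adult brain, labs disagree: the cocktail can give at least 90% purity or leave endothelium or oligodendrocytes behind. In retina, carryover is only my suspicion, so test a trial fraction for Cldn5, Pecam1 and the Müller marker Rlbp1 against the broad neuronal marker Snap25 and the rod marker Rho. If endothelium shows up, try 10 µL of CD31 MicroBeads with the anti-biotin beads, which should lower its relative signal. The anti-O4 step worth trying in brain has little purpose here, as mouse retina lacks oligodendrocytes. Yields from brain protocols, roughly 24,000 to 450,000 cells or more, won't predict yours, so quantify the RNA and use low-input libraries below about 100 ng.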